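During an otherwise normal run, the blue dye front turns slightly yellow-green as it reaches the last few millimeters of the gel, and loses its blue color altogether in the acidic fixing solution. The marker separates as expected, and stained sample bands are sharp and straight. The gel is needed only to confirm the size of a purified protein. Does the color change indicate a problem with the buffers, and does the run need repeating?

No, the run doesn't need repeating, and nothing here suggests faulty buffers. Bromophenol blue is a pH indicator that turns from blue through green to yellow between about pH 4.6 and 3.0, so losing the blue in acidic fixer is expected. The slight change near the bottom most likely reflects local acidity at the anode end of the gel.

A normally separated marker and sharp, straight bands are the evidence that matters, so go ahead and read your protein's size against the marker. Fresh running buffer would only be called for if later runs yellowed much higher up and also became slow or distorted.

If you want to calculate relative mobility next time, nick the gel at the dye front before fixing, since the dye washes out.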